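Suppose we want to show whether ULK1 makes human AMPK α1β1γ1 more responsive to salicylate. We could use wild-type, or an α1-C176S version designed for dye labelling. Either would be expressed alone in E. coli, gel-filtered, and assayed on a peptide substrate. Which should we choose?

Background Thr172 phosphorylation is the usual worry, but neither protein meets an upstream kinase during expression.

More important, one candidate was altered for a single purpose, and such alterations often disable other things that use the same part. Mutating a bacterial small RNA to break one pairing site can likewise break a second.

Here the extra loss is useful. On limited evidence, wild-type is already about 60% autophosphorylated on β1-Ser108, the site that stabilises salicylate's pocket, and so would understate ULK1's effect. C176S has no detectable phosphate there, yet remains activatable.

Choose C176S, which supplies unphosphorylated Ser108 without phosphatase treatment. Incubate it with ULK1 and MgATP, initially for 30 minutes, and verify that pSer108 appears without pThr172. Compare activation by 10 mM salicylate against a sample lacking ULK1, and include an S108A control, because ULK1 also modifies other sites.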